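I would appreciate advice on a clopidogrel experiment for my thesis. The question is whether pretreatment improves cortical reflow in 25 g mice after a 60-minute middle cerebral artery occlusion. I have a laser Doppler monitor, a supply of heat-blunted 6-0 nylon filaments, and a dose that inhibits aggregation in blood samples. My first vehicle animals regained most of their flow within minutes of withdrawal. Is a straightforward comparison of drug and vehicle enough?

As it stands, that comparison could miss a benefit. Pulling out bare nylon relieves the obstruction whether or not platelets are inhibited, leaving clopidogrel little to improve.

Give the occlusion a thrombotic component with collagen. Take your blunted, disinfected filaments, dip their ends repeatedly in aggregometry-grade fibrillar collagen at 1 mg/ml, and air-dry them. Adjust the dipping until the batch's added dry mass, divided by the filament count, is about 5 µg. Insert them dry, without heparin. Controls may then remain about two-thirds below baseline.

This is an early-stage model, and its response to clopidogrel is not established. Begin with vehicle animals, comparing coated and bare tips of one diameter. Flow, expressed as 100 × signal / preocclusion baseline, should drop under 20% for the hour of occlusion and, with coating, stay depressed through the following hour. Check collagen activity and load if it rebounds, and use less if mortality is high.

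Power the drug comparison from that pilot, never exclude for poor reflow alone, and assess swelling-corrected infarcts and neurological function at 48 hours.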